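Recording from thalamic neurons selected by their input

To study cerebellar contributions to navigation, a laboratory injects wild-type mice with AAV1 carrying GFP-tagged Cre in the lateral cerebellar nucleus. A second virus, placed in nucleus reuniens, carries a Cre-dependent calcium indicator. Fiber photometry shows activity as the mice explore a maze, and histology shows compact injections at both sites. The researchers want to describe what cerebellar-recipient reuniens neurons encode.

Reuniens receives parabrachial input, and the parabrachial nucleus surrounds the tract leaving this cerebellar injection. Even compact injections can infect it, probably along that tract, the superior cerebellar peduncle. The recorded neurons may therefore owe their Cre to parabrachial axons.

Image nuclear GFP throughout the ipsilateral parabrachial nucleus, using the same settings for the cerebellar core and ventrolateral thalamus. Core-level intensity suggests direct uptake, and substantially infected animals should be excluded. Because this criterion is only qualitative, verify the connection by retrograde tracing from reuniens before calling the recorded cells cerebellar recipients.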